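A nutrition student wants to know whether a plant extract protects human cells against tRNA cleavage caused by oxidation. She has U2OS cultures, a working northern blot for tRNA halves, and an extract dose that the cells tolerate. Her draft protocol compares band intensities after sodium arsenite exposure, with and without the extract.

**Could her protocol miss a protective extract?**

Yes. Even the antioxidant N-acetylcysteine (NAC) leaves arsenite-induced cleavage intact.

**Which challenge should she use?**

She should apply 100 µM menadione for two hours, with and without extract. Adding 5 mM NAC to separate wells should abolish cleavage. Findings vary among laboratories, so she should verify that control first.

**Why does the stressor affect yield?**

Halves build up most when RNases leave their inhibitor RNH1 while oxidation blocks the ligase RTCB. Arsenite triggers just the release, peroxide just the block, and menadione both.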